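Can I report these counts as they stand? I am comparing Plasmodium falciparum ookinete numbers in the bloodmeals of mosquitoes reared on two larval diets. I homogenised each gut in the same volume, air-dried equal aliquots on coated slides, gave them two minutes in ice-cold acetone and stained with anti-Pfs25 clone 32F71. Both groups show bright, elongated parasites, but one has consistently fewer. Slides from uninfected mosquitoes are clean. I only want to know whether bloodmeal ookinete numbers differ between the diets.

Yes, count them and compare the groups as usual. The time to distrust this antibody is after paraformaldehyde fixation, when it apparently stops recognising ookinetes. A heavily infected sample can then look just like the uninfected control, and a low count says little about the mosquito.

Your slides were air-dried and fixed in cold acetone, which preserves 32F71 binding. No aldehyde touched them, and the bright parasites in both groups show that the stain is working. You have no reason to repeat the experiment with another preparation.

Code the slides so that you score them blind, and apply one shape criterion throughout, because zygotes and immature forms also carry Pfs25. Multiply each count by the total homogenate volume divided by the volume you examined to get ookinetes per gut. Keep genuine zeros, treat each mosquito as one observation, and account for the feed if you ran several.

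Describe the result as a difference in bloodmeal ookinetes. Homogenising destroys positional information, but your question does not need it.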